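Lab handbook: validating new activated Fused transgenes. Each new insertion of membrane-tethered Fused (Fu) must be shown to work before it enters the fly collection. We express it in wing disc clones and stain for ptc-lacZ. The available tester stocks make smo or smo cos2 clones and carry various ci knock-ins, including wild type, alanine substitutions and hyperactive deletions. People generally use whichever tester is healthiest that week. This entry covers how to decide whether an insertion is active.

1. Check the tester's ci allele against all reported Fu sites, including S218, S286/T294, S1230 and S1382. Without Cos2, Fu strongly stimulates intact Ci but leaves variants missing a cluster unchanged or inhibits them. The wrong tester can make a good insertion look dead.
2. Use wild-type Ci in any tester lacking Cos2. Do not substitute a hyperactive deletion that has lost sites, however well it responds with Cos2, because Cos2 probably helps Fu use the sites that remain.
3. Compare clones with and without the insertion, matching smo genotype and ci dose. The knock-in must be the only Ci source, since other Ci would confound the response.
4. Divide clone intensity by the wild-type anterior-posterior border intensity from the same staining. Subtract the no-Fu value and test two-sided, because decreases occur. Expect a working insertion to roughly double wild-type activity without Cos2.
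5. Stain full-length Ci and Engrailed to catch abundance changes and reporter saturation.
6. Retest any insertion that failed on a variant, using wild-type Ci. Evidence for the inhibition is limited, so also check that variant with a proven insertion, with and without Cos2.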